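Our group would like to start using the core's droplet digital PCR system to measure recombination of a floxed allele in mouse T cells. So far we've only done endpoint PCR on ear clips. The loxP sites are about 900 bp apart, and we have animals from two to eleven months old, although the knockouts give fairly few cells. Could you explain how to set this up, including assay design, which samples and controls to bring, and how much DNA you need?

The simplest design is a duplex copy number assay, with a FAM probe inside the floxed region and a HEX probe for a reference such as Tfrc, on another chromosome. Keep amplicons around 70 to 150 bp. In flox/flox mice, the deleted fraction is one minus the target/reference ratio, normalized to Cre-negative cells. To measure deletion below about 10%, add an assay across the recombined junction.

Bring column-purified DNA from sorted T cells, recording their purity, from at least three mice per genotype. Sort naïve and CD44-high cells separately from both CD4s and CD8s. When deletion puts cells at a disadvantage, as your low yields hint, rare undeleted cells can expand and fill the CD44-high subsets, even in young mice with normal CD44-high frequencies. Start with age-matched animals of two to three months, then repeat in your oldest, since escapees can also accumulate with age. Include Cre-negative floxed T cells, a non-T population from knockouts, and water. Ear DNA is fine for optimization.

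Aim for 20 to 50 ng per well in duplicate, ideally at 5 ng/µl or more by Qubit. At 6 pg per cell, 50,000 cells comfortably covers extraction losses. Even 5 ng per well resolves large differences, so keep scarce subsets separate, use a micro kit and elute in 20 µl.

For the first run, use 900 nM primers, 250 nM probes and a 55 to 65°C annealing gradient. Add a restriction enzyme that cuts neither amplicon, and confirm the supermix with the core before ordering.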